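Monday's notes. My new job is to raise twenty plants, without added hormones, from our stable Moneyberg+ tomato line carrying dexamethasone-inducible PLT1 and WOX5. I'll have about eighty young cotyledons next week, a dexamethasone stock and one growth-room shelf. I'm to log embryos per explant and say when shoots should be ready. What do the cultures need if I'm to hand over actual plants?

In these lines, the treatment that makes the most embryo-like structures fails to make plants. Medium containing 10 µM dexamethasone carpets the explant with globular structures that never get as far as cotyledons. Dexamethasone applied locally in alginate beads starts fewer embryos, and those can go all the way. So I need beads and plain plates.

I'll cast the beads first, letting 10 µl drops of sterile 1.6% alginate fall into plenty of 1% calcium chloride. They then need upwards of an hour in liquid Murashige and Skoog with vitamins, 20 g/l sucrose and 0.5 g/l MES, adjusted to pH 5.8. Next comes the same liquid with 10 µM dexamethasone. I'll allow two hours, noting that this is my starting guess and not an established time.

The cotyledons go on medium containing neither hormones nor dexamethasone, adaxial side up, and I'll try a single bead on top of each. At around four weeks I'll begin logging cotyledonary embryos per explant. Globular ones stay out of that column, or I'd be promising plants I can't deliver. Then I'll grow the embryos on, with shoots due roughly eleven weeks after induction.

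Can I count on this working? On the method being able to give plants, yes: that's known for one construct in this cultivar, and I'll check whether ours is the same. On twenty plants from eighty explants, no. I'll hold seed back for a second round.

I also shouldn't write down a mechanism as though I knew it. Crowded embryos might compete, or total PLT1 and WOX5 might be excessive. Or long induction might be the trouble, with a bead acting as a pulse as it empties. Beads work whichever it is, while a simple pulse on medium is still an open question in tomato. I'll prepare the alginate this week and put all eighty explants under beads.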